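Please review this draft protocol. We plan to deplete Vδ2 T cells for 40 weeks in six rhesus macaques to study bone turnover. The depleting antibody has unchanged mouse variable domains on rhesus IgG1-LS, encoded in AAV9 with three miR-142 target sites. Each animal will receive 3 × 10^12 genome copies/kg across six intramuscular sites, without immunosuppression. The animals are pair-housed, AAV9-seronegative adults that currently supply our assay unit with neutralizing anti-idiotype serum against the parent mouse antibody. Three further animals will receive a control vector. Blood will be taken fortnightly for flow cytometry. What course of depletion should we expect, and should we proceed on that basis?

Your vector design deals with several of the usual obstacles. Seronegative animals should permit AAV9 transduction, and your dose is plausible for sustained antibody production from muscle. The rhesus Fc supplies effector function, LS extends half-life, and the miR-142 sites reduce expression in antigen-presenting cells. In naive animals, that would give you a reasonable chance of lasting depletion, although the mouse variable domains could still provoke a response.

These animals, however, already make neutralizing anti-idiotype antibodies against the parent antibody. The idiotype lies in the variable domains, which you have kept unchanged, so their serum should recognize the expressed product and block its binding to Vδ2 cells. Changing the constant regions does not remove those epitopes, and AAV9 seronegativity tells you only about the capsid.

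The miR-142 sites cannot rescue this. They do nothing to circulating antibodies or memory B cells, and antigen-presenting cells can still take up protein secreted by muscle. Nor is production likely to outrun neutralization. Expression builds over weeks, while a recall response takes about a week, so the vector will act as a continuing booster in animals receiving no immunosuppression. LS offers little protection against clearance in immune complexes. Eventual tolerance is conceivable, but you could not plan a 40-week exposure around it.

You should therefore expect little or no depletion, or at most a brief early dip followed by recovery, which fortnightly sampling could miss. Bone turnover would then tell you little about Vδ2 loss and might instead reflect immune-complex inflammation, which the control vector would not reproduce. The animals would also seroconvert to AAV9, largely preventing a second attempt.

Do not proceed with this cohort, because the risk of failure is very high. Use AAV9-seronegative macaques never exposed to the parent antibody for both arms, and confirm before dosing that they lack antibodies against the construct.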